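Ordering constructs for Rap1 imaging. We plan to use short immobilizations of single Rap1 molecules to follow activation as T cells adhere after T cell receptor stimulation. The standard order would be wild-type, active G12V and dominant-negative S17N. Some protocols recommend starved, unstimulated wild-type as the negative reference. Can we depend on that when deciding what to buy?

1. Order all three with identical tags, so that the baseline does not rest on S17N alone. The corresponding KRAS mutant is immobilized more than wild-type or oncogenic protein in SW48 cells after EGF. A Rap1 control behaving likewise would conceal activation or make a sound assay look broken.
2. Prepare resting wild-type with 1 hour of serum starvation and no stimulus. This yields low activity and little immobilization for KRAS. It is a reasonable choice for Rap1, though not necessarily a better one than an inactive mutant. Use a nonactivating surface, since contact can stimulate T cells.
3. Compare the constructs in our own cells, because the KRAS ranking has not been consistent across labs and Rap1 could rank differently. At matched expression, measure the fraction of time immobilized in about 20 starved cells each, before and after receptor stimulation.
4. Buy Rap1-GTP pull-down reagents too, to confirm that resting cells are quiet and stimulated cells respond.
5. If S17N is clearly more immobilized than resting wild-type, adopt resting wild-type as the reference for the adhesion experiments.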